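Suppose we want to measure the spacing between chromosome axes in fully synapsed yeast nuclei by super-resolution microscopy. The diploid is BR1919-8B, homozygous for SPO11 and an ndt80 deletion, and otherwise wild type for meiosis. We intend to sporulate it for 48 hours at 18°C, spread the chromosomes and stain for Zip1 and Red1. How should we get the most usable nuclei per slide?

The usable fraction equals the fraction of cells in prophase multiplied by the fraction of those that are fully synapsed. Deleting NDT80 raises the first term by blocking exit. In some severe spo11 hypomorphs, prolonged arrest also produces synapsis that would rarely occur otherwise, which distorts comparisons between alleles.

This diploid carries wild-type SPO11, so it synapses fully anyway and has no defect to rescue. Arrest simply accumulates the nuclei we want. We therefore harvest at 48 hours as planned and image nuclei with Zip1 lines throughout.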